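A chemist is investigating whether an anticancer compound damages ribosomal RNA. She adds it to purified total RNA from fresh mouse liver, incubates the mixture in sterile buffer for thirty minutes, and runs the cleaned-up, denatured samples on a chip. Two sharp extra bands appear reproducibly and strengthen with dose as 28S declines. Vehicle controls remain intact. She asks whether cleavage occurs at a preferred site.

Cutting a molecule of length L at position x yields lengths x and L − x. Variable positions therefore produce a smear, while a fixed position produces two bands.

In drug-treated cultures, that inference must await a Mycoplasma test, because infection can sharpen the normally diffuse response. Here the compound acted on purified RNA from fresh tissue, so there was no culture to infect.

The ordinary reading of preferential cleavage stands. She should check that the two lengths sum to approximately that of 28S, then locate the cut by primer extension.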